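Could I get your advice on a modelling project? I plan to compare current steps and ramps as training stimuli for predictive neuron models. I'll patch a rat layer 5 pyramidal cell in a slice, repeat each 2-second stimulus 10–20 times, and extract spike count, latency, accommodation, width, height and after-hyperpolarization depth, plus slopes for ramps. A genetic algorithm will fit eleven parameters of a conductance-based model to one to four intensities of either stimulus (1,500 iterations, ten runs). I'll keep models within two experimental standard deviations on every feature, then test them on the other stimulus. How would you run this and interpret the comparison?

Let's start with what each stimulus asks of the model. A step jumps abruptly and then holds, exposing both the fast onset response and slow adaptation at a fixed drive. A ramp approaches threshold gradually, so fast gating stays near equilibrium and adaptation is mixed with rising input. We can therefore expect them to constrain our eleven parameters differently.

Could the algorithm simply be bad at fitting ramps? To distort the comparison, it would have to miss good ramp fits or return only an unrepresentative corner of them. But we use the same model and search for both stimuli, run it ten times, and keep only models within two standard deviations on every feature. A failed search would show up as few accepted models. If many parameter sets fit ramps well but disagree about steps, that is the weak constraint we set out to measure. We can confirm this by checking that ramp-trained models predict held-out ramps.

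We should also consider scoring, since ramps have extra slope features and their own variability. That could tilt a summed error, so we report mean error per feature in experimental standard deviations, with the shared features shown separately.

So we can run this as planned. We interleave steps and ramps in the same cell, cover comparable firing rates, and reserve some intensities of each for testing. For one to four training intensities, we plot all four training and testing combinations, summarizing by independent run. I would expect more intensities to improve prediction within each type, and step-trained models to predict ramps better than the reverse. If ramp-trained models pass held-out ramps but fail steps, we conclude that ramps leave the dynamics needed for steps underconstrained, for this cell, model and feature set.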